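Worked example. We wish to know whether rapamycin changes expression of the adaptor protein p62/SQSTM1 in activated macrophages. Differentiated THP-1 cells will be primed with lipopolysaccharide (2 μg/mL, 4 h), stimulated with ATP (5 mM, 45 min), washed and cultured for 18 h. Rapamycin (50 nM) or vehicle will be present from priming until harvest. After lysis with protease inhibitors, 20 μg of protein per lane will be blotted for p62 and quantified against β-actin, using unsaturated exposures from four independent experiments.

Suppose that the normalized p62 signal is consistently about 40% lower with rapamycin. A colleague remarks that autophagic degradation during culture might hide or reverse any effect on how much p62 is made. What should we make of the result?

Let's start with what the band responds to: the p62 present in the lysate at harvest, which is whatever was made minus whatever was removed. p62 is itself an autophagy substrate, destroyed along with the cargo it delivers, and rapamycin promotes autophagy by inhibiting mTORC1. Our treatment therefore acts directly on removal. Protease inhibitors protect the lysate but cannot undo degradation in living cells.

Now imagine that rapamycin had no effect on synthesis. What would we see? Near steady state, abundance is synthesis divided by the degradation rate constant, so roughly 1.7-fold faster turnover gives our 40% drop. That is plausible over nearly 23 hours of treatment. Even a 20% rise in synthesis, with doubled turnover, would give the same band. Actin normalization cannot separate these cases.

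Could we be losing p62 elsewhere? LPS plus ATP causes pyroptosis, and p62 can form aggregates that pellet after mild lysis. Equal protein loading largely corrects for simple cell loss, but a shift into the pellet could contribute, so we should check that fraction. Faster degradation remains the more direct explanation.

So our colleague is right. We can report about 40% less p62 protein in the lysate, plausibly through increased autophagy, but synthesis could be lower, unchanged or higher. To find out, we would measure SQSTM1 mRNA and briefly pulse-label new p62, since rapamycin can also affect translation. Adding bafilomycin A1 to both arms for the last few hours, and comparing how much p62 accumulates, would test the lysosomal contribution.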